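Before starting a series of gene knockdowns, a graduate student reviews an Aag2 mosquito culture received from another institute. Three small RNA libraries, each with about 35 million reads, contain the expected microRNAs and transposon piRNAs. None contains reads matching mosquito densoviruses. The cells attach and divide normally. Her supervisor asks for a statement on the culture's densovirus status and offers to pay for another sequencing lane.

**1. What can she state now, and would another lane help?**

She can state "undetermined; no viral small RNAs detected." Libraries capture what the host processes, and a persistently infected stock may yield no densoviral small RNAs even though another stock of the line yields plenty. Host reads establish only library quality, and infected cells often grow normally. Another lane cannot find molecules that were never made. Complete misses are thinly documented and their frequency is unknown, so she must test her own culture directly.

**2. How should she test it?**

First, she extracts total RNA and divides it into untreated, DNase-treated and RNase-treated aliquots, because densoviral DNA can carry over into RNA preparations.

Next, she makes random-primed cDNA from each, with matching reactions that lack reverse transcriptase.

She then amplifies two viral regions and a ribosomal protein gene, including positive and no-template controls. Signal that survives DNase and depends on reverse transcriptase indicates transcripts. Signal that survives RNase indicates DNA, which she can also check by PCR on extracted DNA.

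Finally, she checks that the two viral amplicons agree.

**3. How should she interpret and record the outcome?**

A confirmed positive means the culture is infected, despite three empty libraries. Only a negative direct test with working controls earns "virus not detected." She records the small RNA response in a separate field either way.

Integrated viral fragments can also amplify, so disagreement between amplicons calls for testing further regions. If any later library contains viral reads, she should plot them by position and strand, keeping 18–23 nt and 24–32 nt reads apart. A 21-nt peak on both strands suggests processing of double-stranded viral RNA. Mostly antisense piRNAs from one short stretch could come from an integrated fragment, in which case she should amplify regions outside that stretch.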